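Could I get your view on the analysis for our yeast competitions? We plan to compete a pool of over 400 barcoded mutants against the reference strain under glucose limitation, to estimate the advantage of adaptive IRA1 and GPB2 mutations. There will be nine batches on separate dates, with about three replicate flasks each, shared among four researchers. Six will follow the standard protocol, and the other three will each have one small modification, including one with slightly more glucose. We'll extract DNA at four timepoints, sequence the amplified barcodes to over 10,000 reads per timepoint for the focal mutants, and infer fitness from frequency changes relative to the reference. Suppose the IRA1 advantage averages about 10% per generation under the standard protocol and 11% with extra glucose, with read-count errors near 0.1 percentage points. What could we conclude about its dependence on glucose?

My first thought is that one percentage point looks like ten times the error, but that error describes only read counting. The extra glucose was tested in a single batch, so I need to know how much batches differ when nothing is deliberately changed.

What else comes with that batch? It has its own date, medium preparation, preculture and handling. Autoclaving can alter the sugar, flask closures affect aeration and evaporation, and transfer timing sets how long cells spend respiring or starving. These matter particularly for IRA1 and GPB2 mutants, because their elevated Ras/PKA signalling changes growth resumption, carbohydrate storage and starvation survival. Such effects will not simply cancel against the reference. The three flasks share most of them, so their close agreement would not separate glucose from the day.

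How large would that variation need to be? A between-batch standard deviation of 0.5 points would put the difference at less than two standard errors, and that is only 5% of the advantage itself. As a rough judgment, I find variation of that size or larger quite plausible for these mutants. Extraction and PCR add noise too, although a constant barcode amplification bias largely cancels from the slope over time.

Fortunately, the six standard batches measure this variation. I would calculate their means and standard deviation, then compare the glucose batch against a prediction interval of about 2.8 standard deviations on either side. The difference would stand out only if that deviation were below roughly 0.35 points.

So I would conclude that IRA1 is strongly advantageous in both conditions, but that 11% versus 10% does not establish glucose dependence and could easily be batch variation. Nor does it show independence. I would run standard and extra glucose side by side on several dates, sharing inoculum, base medium and researcher, ideally across a glucose series, and analyse the within-batch differences.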